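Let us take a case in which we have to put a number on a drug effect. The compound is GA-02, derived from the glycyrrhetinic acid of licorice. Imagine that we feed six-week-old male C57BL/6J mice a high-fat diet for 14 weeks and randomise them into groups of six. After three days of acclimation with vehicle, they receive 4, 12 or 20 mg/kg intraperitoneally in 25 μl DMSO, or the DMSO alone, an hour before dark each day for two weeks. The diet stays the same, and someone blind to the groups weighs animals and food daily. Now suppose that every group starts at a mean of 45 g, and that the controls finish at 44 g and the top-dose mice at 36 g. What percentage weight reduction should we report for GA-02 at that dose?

Let's put the two changes side by side. The top-dose mice go from 45 g to 36 g, losing 9 g, or 20%. The controls go from 45 g to 44 g, losing about 2.2%. Because the starting means match, the difference attributable to treatment is 8 g.

Before we accept that, could injecting into the abdomen be what puts the mice off their food? Handling and DMSO can both do so, and 25 μl is roughly 0.6 g/kg each day. But our controls receive the same volume by the same route on the same schedule, after the same acclimation. They lose only 1 g, and any gain they forgo is also accounted for by comparing against them. The procedure would have to affect the treated mice many times more strongly to explain the gap, and we have no reason to expect that from the needle or solvent.

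We might still ask whether GA-02 itself irritates the peritoneum or causes malaise. The top dose is about 0.9 mg in 25 μl, so some could precipitate as the DMSO disperses, and the vehicle group would not reproduce that. Nothing given indicates illness, however, and losing roughly 0.6 g a day is feasible for an obese mouse eating substantially less. Clinical observation and inspection of the abdomen would matter before we claimed a specific appetite mechanism, but they would not change how much weight this regimen removed.

We should report about 18% lower body weight than vehicle controls after two weeks at 20 mg/kg/day intraperitoneally, calculated as (44 − 36)/44, or 18.2%. Alongside that, we can give the 20% loss from baseline against 2.2% for vehicle, a difference of 17.8 percentage points.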